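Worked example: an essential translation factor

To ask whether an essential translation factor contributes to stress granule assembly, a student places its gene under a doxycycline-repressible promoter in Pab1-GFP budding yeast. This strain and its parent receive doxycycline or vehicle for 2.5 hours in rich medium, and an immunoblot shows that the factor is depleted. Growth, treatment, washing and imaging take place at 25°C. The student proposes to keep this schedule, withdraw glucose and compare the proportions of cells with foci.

A lengthy pretreatment deserves scrutiny when it involves heat. With temperature-sensitive alleles, an hour at 37°C can itself weaken the granule response to glucose loss, which is why such shifts are kept to about 10 minutes. These cells, however, remain at 25°C from start to finish, and about 2.5 hours of doxycycline is compatible with granule formation. The proposed schedule is sound. Shortening it would only risk leaving some of the factor in place.

The ordinary comparison proceeds as follows.

1. Start three independent cultures of each strain, dilute enough to be in mid-log phase when treatment ends.
2. Divide each between doxycycline and vehicle, and incubate for the full 2.5 hours. Save a portion to verify depletion in that replicate.
3. Wash half of every sample into glucose-free medium and half into medium with glucose, maintaining the drug or vehicle.
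4. Photograph the cells after 10 minutes. Stagger the washes so that all samples are equally starved, since granules can start to resolve by half an hour.
5. Conceal the sample identities and classify at least 100 cells from each as having or lacking foci.
6. For each pair, subtract the percentage positive with glucose from the percentage positive without it. This gives the induction.
7. Compare the effect of doxycycline on induction in the two strains by testing the strain-by-treatment interaction.

The result can be read in the usual way. If doxycycline lowers induction substantially more in the repressible strain than in the parent, the factor is needed, directly or indirectly, for normal assembly. If induction is preserved and the estimate is reasonably precise, assembly tolerates the degree of depletion seen on the blot. No pilot of heat exposure is required for either conclusion.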